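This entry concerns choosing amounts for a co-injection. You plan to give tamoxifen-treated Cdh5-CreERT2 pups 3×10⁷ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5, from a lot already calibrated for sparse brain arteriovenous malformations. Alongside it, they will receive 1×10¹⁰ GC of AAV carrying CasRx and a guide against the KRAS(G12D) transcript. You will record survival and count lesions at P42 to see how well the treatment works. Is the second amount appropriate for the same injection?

Assessment: Yes. Excess dose is a problem when the virus starts the lesions and you need a few of them in animals that live on. With the KRAS vector, 1×10⁹ GC already produces dozens and shortens survival, and 6×10¹⁰ GC kills by P20. That is why induction uses only 3×10⁷ GC, which gives about two.

Here, the 1×10¹⁰ GC carries CasRx and its guide. It is the amount of mutant KRAS vector that drives lesion burden and mortality, and that amount is already low and calibrated. The treatment lowers the mutant transcript, and at this dose it reduces lesions and improves survival in KRAS-induced disease. It also has to reach the cells that received the oncogene, which calls for broad coverage. Diluting it to match the induction dose would risk missing most of those cells.

Procedure:

1. Calculate each vector's volume from its own titre, and label the tubes clearly so that the dilutions cannot be exchanged.
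2. Prepare a treatment mixture providing 3×10⁷ GC of KRAS vector and 1×10¹⁰ GC of CasRx vector with the targeting guide per pup.
3. Prepare a control mixture with identical amounts and a non-targeting guide. Use the same KRAS dilution for both mixtures.
4. Randomise pups within litters, allowing enough animals to detect a fall from a baseline of about two lesions.
5. Inject equal volumes retro-orbitally under anaesthesia at P5, and give 100 µg tamoxifen in corn oil subcutaneously.
6. Monitor health and record all deaths. Most controls should survive at this induction dose, so make lesion count the main outcome.
7. At P42, survey each whole brain blind to group, and compare the counts per mouse.

Action: Keep the treatment at 1×10¹⁰ GC and carry out the co-injection as planned.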